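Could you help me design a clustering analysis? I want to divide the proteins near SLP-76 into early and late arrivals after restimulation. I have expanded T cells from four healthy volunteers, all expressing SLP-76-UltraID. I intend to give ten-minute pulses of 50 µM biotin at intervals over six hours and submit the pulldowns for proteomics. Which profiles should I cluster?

Change the sampling first, or you may be clustering background. That pulse suits cell lines, but expanded primary T cells can require tenfold more biotin and hours of exposure before labeling is detectable.

1. Maintain the cells in their regular medium, without biotin depletion.
2. Give separate cultures 500 µM biotin at 0–2, 2–4 or 4–6 hours after restimulation. Wash extensively and harvest as each window closes.
3. Include equally stimulated UltraID-GFP cells and unsupplemented samples, and save total lysate throughout.
4. Blot one window before committing the rest, with a 16-hour incubation as a reference. These settings are provisional and may differ for your bait.
5. For each window, calculate log2(bait intensity/control fusion intensity). Cluster proteins that are reproducibly enriched across volunteers, and use the lysates to flag changes that merely follow abundance.

Your early cluster will mean "nearby during the first two hours," so it cannot order events that are minutes apart. APEX is faster, but its peroxide treatment risks killing your cells.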